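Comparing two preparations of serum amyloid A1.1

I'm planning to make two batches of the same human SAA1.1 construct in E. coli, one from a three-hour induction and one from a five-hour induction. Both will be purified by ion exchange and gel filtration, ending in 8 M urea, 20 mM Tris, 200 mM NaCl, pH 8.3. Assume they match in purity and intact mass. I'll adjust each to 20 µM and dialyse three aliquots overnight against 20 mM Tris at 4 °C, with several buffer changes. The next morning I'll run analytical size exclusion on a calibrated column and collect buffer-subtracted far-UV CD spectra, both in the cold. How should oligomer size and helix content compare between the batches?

The comparison turns on whether any effect of induction time can survive purification. A longer induction may change yield, inclusion body formation, proteolysis or chemical modification. Matching purity and intact mass, however, exclude appreciable differences in truncation, oxidation, initiator methionine processing or carbamylation. Both batches therefore enter dialysis as essentially the same polypeptide.

One possible carryover is aggregation history. The five-hour culture might contain more aggregated protein, and surviving seeds could redirect assembly during refolding. To matter, those seeds would have to withstand 8 M urea, accompany the protein through ion exchange and gel filtration, and then recruit a substantial fraction of it overnight at 4 °C. That is unlikely. SAA is a small, marginally stable protein that unfolds readily in urea, gel filtration removes large aggregates, and cold conditions favour its helical oligomers over fibril growth.

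A second consideration is that lipid-free SAA's folding and association depend on concentration, temperature and residual denaturant. Here both batches start at 20 µM, receive the same buffer changes and are measured cold. Small differences in dialysis recovery could scale the raw CD signal, but normalising to the concentration measured after dialysis removes that effect. Dilution on the column and a non-globular shape may shift the apparent oligomer mass, but should do so equally for both batches.

The two preparations should therefore show the same oligomer size and helix content, within the variation between aliquots. Size exclusion should give matching elution positions and similar peak proportions, and the normalised CD spectra should overlap, with helical minima near 208 and 222 nm. The extra two hours of induction may change how much protein is obtained, but should not change how it refolds.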